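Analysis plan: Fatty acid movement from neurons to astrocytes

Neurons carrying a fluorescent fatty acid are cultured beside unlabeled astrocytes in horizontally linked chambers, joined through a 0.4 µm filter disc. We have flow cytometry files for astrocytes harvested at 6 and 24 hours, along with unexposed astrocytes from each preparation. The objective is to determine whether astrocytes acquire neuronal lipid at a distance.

The disc's pores are smaller than some microvesicles and released lipid droplets, so these files may omit part or all of the transfer. Each chamber run will therefore be paired with unfiltered conditioned medium at a matched donor-to-recipient ratio.

Washed, labeled neurons will condition dye-free medium for 24 hours. We will clear it at 300 × g for five minutes, retain floating lipid, and verify that no cells remain. Astrocytes will receive it fresh, either unfiltered or filtered at 0.4 µm.

The primary outcome will be uptake from unfiltered medium above a final-wash control, with internalization confirmed by confocal imaging. Such uptake will establish contact independence even if the chambers are negative. Filtration loss will be calculated per preparation as 1 − (filtered signal / unfiltered signal), after background subtraction.

Uptake in both formats will indicate some small carriers. Uptake in neither will prompt direct co-culture. Uptake only from unfiltered medium will suggest large carriers. Because that inference is indirect, we will check adsorption by filtering albumin-bound probe alone and will image isolated particles.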